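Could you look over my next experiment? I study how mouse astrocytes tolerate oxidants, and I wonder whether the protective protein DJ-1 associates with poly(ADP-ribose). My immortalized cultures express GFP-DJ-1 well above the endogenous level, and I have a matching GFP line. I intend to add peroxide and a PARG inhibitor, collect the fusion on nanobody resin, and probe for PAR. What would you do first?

Measure total PAR in both lines before using any resin. Give each 5 µM PARG inhibitor, with or without 1 mM peroxide, for one hour, and blot the lysates.

A protective protein in excess may prevent the very polymer you hope to collect from forming, leaving the inhibitor nothing to preserve. This happens with CHD6 in human cells. Whether DJ-1 does it in astrocytes is something your blot must settle.

If both lines respond well, proceed as you intended. If the DJ-1 line makes little PAR, switch to an external supply. Coat streptavidin-agarose with biotin-PAR, quench with free biotin, and wash. Prepare extracts from unstressed cultures with protease, PARP and PARG inhibitors. Rotate 2 mg with 5 µL of packed beads for two hours at 4°C, wash, elute in hot SDS buffer, and probe inputs and eluates for GFP.

Look for fusion that is retained by PAR beads but not by biotin-only beads, with GFP alone retained by neither. Run GFP-CHD4 alongside, because a negative means nothing unless a known binder works. A positive could still involve a bridging protein.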